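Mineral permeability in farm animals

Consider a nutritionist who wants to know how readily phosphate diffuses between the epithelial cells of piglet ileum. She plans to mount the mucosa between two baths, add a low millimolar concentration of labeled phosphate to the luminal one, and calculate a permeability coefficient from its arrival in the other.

Reverse both gradient and tracer in a matched piece, holding both pieces at 0 mV. Diffusion alone gives equal fluxes. In male mouse jejunum at pH 6 with sodium and glucose, absorption exceeds reverse flux at 2 mM, although the two are similar at 70 mM. Piglet ileum may also be asymmetric at low concentrations, which would inflate her coefficient.

If the directions agree, she should divide flux per area by donor concentration and call the result mostly passive. If they differ, she should report it as total permeability.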